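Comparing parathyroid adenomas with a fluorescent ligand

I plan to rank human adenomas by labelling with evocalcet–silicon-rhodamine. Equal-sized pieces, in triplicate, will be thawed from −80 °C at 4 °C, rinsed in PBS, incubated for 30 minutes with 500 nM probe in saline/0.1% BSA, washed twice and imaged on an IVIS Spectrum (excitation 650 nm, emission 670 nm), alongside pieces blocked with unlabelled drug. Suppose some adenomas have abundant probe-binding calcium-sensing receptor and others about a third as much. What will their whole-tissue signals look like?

Parathyroid does glow on its own, but its familiar autofluorescence is excited near 785 nm and read near 820 nm, well away from your channel. To scramble the ranking, differences in native signal at 670 nm would have to rival a bright silicon-rhodamine label on an abundant receptor, which is unlikely. An unstained piece will show that floor.

Among the handling steps, freezing and thawing makes cells leaky and exposes internal membranes that can retain a lipophilic probe. The membrane-embedded binding pocket should survive, as receptor sites generally do in frozen tissue. BSA binds some probe, but does so equally across pieces and limits sticking, and your blocked pieces measure the remaining background.

Thirty minutes will also label mainly an outer shell, and receptor-rich tissue captures probe closer to the surface. In the strongly diffusion-limited case, uptake scales roughly with the square root of receptor density, shrinking a threefold difference to about 1.7-fold while preserving the order.

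I'd expect the receptor-rich adenomas to be visibly brighter, with blocking lowering both groups towards background. Rank them by unblocked minus blocked signal, keeping piece shape similar. The gap will probably be less than threefold, so read it as a ranking rather than an exact receptor ratio.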